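# Recovering inactivated human TRPM2 in inside-out patches

When testing recovery from inactivation, it is usual to treat 1 mM EGTA (about 1 nM free Ca²⁺) as Ca²⁺-free, and to call inactivation irreversible if the current stays away. For human TRPM2, that conclusion is premature. The channel stays inactivated after minutes in agonist-free EGTA, yet part of its current can return in ligand-free, Mg²⁺-free 10 mM CDTA, a stronger chelator estimated to leave low picomolar Ca²⁺. The evidence for this recovery is an unquantified example recording.

This applies to wild-type human TRPM2 in patches from HEK-293 cells, at 37 °C and −80 mV. Whether it extends to other mammalian orthologs or chelators isn't established. At physiological Ca²⁺, "irreversible" remains the right reading for human channels in patches. Ordinary EGTA is still right for zebrafish TRPM2, which recovers fully in it.

## Why the wash matters

Cytosolic Ca²⁺ slows recovery of zebrafish TRPM2, and lowering Ca²⁺ slows inactivation of the human channel. The likely reason EGTA fails is that inactivated human TRPM2 binds Ca²⁺ too tightly for a 1 nM wash to unload it. However, the CDTA wash could also act by removing Zn²⁺ or Mg²⁺, although omitting Mg²⁺ does not itself alter inactivation.

## What to do

1. **Wash human channels with CDTA.** After inactivation with saturating agonists (about 110 µM Ca²⁺ and 32 µM ADP ribose, or ADPR), replace EGTA with 10 mM CDTA and omit Mg²⁺. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP throughout to maintain PIP₂ and block endogenous currents. Recovered channels appear to inactivate much faster than before, so do not treat them as normal.

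2. **Leave ADPR out of the wash.** Zebrafish TRPM2 recovers about twice as fast without it, although recovery is nearly complete either way. The same benefit isn't established for human channels.

3. **Check what restores the current.** On separate inactivated patches, compare equal-length, Mg²⁺-free washes of EGTA, 10 mM CDTA loaded to about 1 nM free Ca²⁺, and plain 10 mM CDTA.

4. **Then measure the time course.** Each 1–2 s agonist test pulse can inactivate a substantial fraction of recovered channels, understating recovery. Try few pulses and washes from ten seconds to several minutes, though whether this yields a reliable time constant and plateau isn't established.

## Deciding

Let step 3 settle your protocol. If current returns in Mg²⁺-free EGTA, drop CDTA. If it returns in Ca²⁺-loaded CDTA but not in EGTA, suspect another effect of CDTA, and do not choose chelators by calculated Ca²⁺ alone. If it returns only in plain CDTA, keep that wash and adopt Ca²⁺ trapping as your working explanation.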